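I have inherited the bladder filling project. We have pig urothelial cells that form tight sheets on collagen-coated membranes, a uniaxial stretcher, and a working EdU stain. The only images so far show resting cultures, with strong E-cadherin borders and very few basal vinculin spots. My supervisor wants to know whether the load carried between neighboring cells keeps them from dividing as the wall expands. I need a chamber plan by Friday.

Most people would stretch half the chambers and compare EdU counts. But what would I make of equal counts? The collagen attachments get pulled too, and they can drive growth through focal adhesion kinase (FAK), offsetting any restraint from junctions. Those scarce vinculin spots don't exclude that signaling.

So FAK inhibition belongs in my first run. I'll pair static and stretched chambers for vehicle, inhibitor, inhibitor with control knockdown, and inhibitor with α-catenin knockdown. PF-573228, initially 10 µM, goes into both partners two hours early and stays. I'll apply 20% strain for eight hours, with 10 µM EdU during the last two.

My readout is the stretched-to-static ratio of labeled fractions, compared as logs over four or more independent runs. A ratio that falls below one with the drug, then recovers when α-catenin is also depleted, would point to junctions.

Findings differ among labs, and urothelium could even respond in the opposite direction. I'll check on spare chambers that basal FAK phospho-Tyr925 rises with stretch and that my dose stops it.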